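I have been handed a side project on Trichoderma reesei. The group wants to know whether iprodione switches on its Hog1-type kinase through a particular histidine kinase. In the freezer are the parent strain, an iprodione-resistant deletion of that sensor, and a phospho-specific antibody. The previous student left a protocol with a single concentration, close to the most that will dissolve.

That concentration tells me little until I know what inhibits growth. If it is far higher, even the resistant strain might signal through another route, and I could wrongly dismiss the sensor. So I'll first find the dose that cuts the parent's growth by 90%. Then I'll blot both strains after vehicle and roughly 1, 10 and 100 times that dose, as solubility allows. I'll judge dependence where the parent first responds clearly and record how far up it holds. Fludioxonil can bypass its sensor around hundredfold, but I can't assume that figure for iprodione.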